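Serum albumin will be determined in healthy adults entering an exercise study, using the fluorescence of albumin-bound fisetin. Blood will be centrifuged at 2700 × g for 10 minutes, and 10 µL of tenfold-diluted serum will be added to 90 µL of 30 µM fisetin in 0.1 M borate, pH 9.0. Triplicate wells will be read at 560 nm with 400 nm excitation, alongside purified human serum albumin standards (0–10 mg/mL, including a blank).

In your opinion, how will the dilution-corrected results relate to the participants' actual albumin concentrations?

Your participants should have roughly 35–50 mg/mL albumin, so the diluted sera will fall at 3.5–5 mg/mL, in the middle of your standards. Provided the standards also go in as 10 µL, the sample wells will contain about 5–8 µM albumin and the top standard about 15 µM, against 27 µM fisetin. That leaves probe in excess, although the curve may bend somewhat.

The buffer deserves a thought, because borate does more than hold the pH. It complexes catechols, including the one on fisetin, and can change the dye's spectrum and binding. Fisetin also ionises and slowly oxidises at pH 9, although complexation tends to protect it. These effects are shared by standards and samples, so they calibrate out. Serum would have to alter the borate chemistry to cause bias, and roughly 50 µM glucose in the well cannot compete meaningfully for 90 mM borate. Nor will hundredfold-diluted serum shift the pH. Fresh reagent and matched reading times should take care of drift.

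The other question is whether albumin in serum gives the same signal as the purified protein. Bilirubin absorbs near your excitation wavelength and binds albumin, but at roughly 0.1 µM in the well it neither filters appreciable light nor occupies more than a few percent of the protein. Resting fatty acid loads are around one molecule per albumin or less, leaving most binding capacity free, and globulins and lipoproteins should add little beside the abundant albumin. Your spin removes cells and clot without sedimenting albumin.

I would expect the corrected results to agree closely with the actual concentrations, mostly around 35–50 g/L, with no large systematic bias. Multiply the interpolated values by ten only, since the further dilution in the well is shared by the standards.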